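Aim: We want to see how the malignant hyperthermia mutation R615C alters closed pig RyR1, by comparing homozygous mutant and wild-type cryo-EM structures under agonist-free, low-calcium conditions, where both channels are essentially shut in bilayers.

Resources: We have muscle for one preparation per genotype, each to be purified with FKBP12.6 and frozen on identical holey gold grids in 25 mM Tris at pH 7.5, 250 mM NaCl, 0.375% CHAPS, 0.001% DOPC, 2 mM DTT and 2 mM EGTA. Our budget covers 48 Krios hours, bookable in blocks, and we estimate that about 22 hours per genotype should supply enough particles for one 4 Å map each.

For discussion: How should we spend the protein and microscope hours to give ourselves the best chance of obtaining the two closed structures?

Our evidence that both channels stay shut comes from bilayers, but we will freeze them in 0.375% CHAPS with only a trace of DOPC. That removes the membrane's support around the pore and adds exposure to the surfaces of a thin film. Wild-type RyR1 may tolerate this and stay closed in EGTA. R615C, however, makes opening easier, so the same conditions could leave a good share of the mutant partly or fully open. Two channels can both look silent in a bilayer while having very different margins of stability.

This matters because our estimate of 22 hours assumes that most good particles contribute to one map. If only half the mutant particles are closed, we would need about 44 hours for that genotype alone, and we have just four spare. Pooling states could also give us an apparent mutation effect that really reflects opening.

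Calcium activation is unlikely with 2 mM EGTA, DTT should limit oxidation, and FKBP12.6 should favor closure. Identical grids and buffer make the comparison fair, but cannot ensure that both proteins occupy the same state. We cannot say that the mutant will shift, only that the risk is credible and that ordinary screening for good ice would miss it. With one preparation each, we need to find out while we still have protein and time.

We should therefore freeze grids from part of each preparation and snap-freeze the remainder in aliquots. We then book about six hours for the mutant and two for wild type, and pause for three-dimensional classification. That should reveal a large shift, though probably not a small one. We should judge closure from the pore and inner helices as far as resolution allows, since the mutation may move the cytoplasmic shell even with the gate shut.

If closed particles dominate, we keep those data and divide the remaining 40 hours according to each sample's yield of closed particles. If they are scarce, we put both reserves into lipid nanodiscs and spend the remaining blocks on that matched pair, mutant first.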